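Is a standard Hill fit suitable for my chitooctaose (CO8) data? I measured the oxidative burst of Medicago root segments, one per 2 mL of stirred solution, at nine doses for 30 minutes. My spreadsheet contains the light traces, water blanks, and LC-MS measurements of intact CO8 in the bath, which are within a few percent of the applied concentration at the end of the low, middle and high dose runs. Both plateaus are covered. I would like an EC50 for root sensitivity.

Subtract your blanks and fit response = bottom + (top − bottom)/(1 + (EC50/dose)^h), using the applied concentrations. Those concentrations become misleading when root chitinases consume CO8 during the recording, and Medicago can remove about half in ten minutes. That situation calls for 1 mM acetazolamide, given 30 minutes beforehand and kept present with the CO8. However, loss depends on tissue amount and volume, and your measurements show that the CO8 stayed intact across the dose range. You need no inhibitor. Report the EC50 with its confidence interval and your assay conditions.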